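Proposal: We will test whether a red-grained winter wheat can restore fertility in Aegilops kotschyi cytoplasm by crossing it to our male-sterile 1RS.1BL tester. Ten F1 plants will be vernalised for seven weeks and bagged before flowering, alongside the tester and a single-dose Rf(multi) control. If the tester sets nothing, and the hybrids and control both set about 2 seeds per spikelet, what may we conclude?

Review: Outcrossing would be the customary objection, but the bags exclude it.

A parent is being classified from one hybrid, and such tests can miss a capacity that shows in other genotypes. With Rf(multi), some F1s are nearly sterile for unknown reasons, although backcross plants restore normally. A sterile F1 therefore needs backcrossing before its allele is judged.

That error requires a failure to misinterpret, and your supposed result contains none. Selfed seed shows that the hybrids make functional pollen. Nor does the count imply weakness, since one copy normally gives about two thirds of full set. Conclude that this wheat restores normally with this tester, and report it from the F1 as planned.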